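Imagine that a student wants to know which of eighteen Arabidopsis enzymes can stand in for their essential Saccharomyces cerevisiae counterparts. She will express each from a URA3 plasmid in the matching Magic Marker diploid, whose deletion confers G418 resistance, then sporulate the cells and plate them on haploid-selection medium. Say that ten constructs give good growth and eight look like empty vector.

**Are those eight established failures?**

No. Such plating can miss roughly a third of real rescues, including partial and native-gene rescue, which is reason to check these plant constructs.

**How should she check?**

Outcomes vary by laboratory, so she should compare plating with tetrads from ordinary heterozygotes for a few negatives, including empty-vector and native-gene controls. Unless the methods agree and the native genes pass, she should dissect all eight.

**Which spores show rescue?**

She should count any that resist G418 (deletion present) and fail on 5-FOA (plasmid required), including small colonies and third survivors.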